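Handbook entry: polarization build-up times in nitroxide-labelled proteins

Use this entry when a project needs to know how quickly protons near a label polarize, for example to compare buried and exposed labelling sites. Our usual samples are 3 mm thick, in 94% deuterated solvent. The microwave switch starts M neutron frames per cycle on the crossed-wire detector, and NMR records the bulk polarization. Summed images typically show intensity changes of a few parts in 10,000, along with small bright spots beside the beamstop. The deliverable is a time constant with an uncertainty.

The detector may add a frame-locked oscillation as large as the signal. Fitting mean-subtracted data alone then gives a time constant that partly describes the readout. Steps 2, 3 and 7 matter most.

1. Reduce leakage around the beamstop. Modulation in bright spots spreads along their wires into low-Q data.

2. Run matched solvent with the sample's microwave cycle, trigger, frames, geometry and beamstop, to comparable statistics. A static blank cannot reveal the oscillation, and a dilute sample would remove some signal.

3. Do not normalize frames to the spots. Our samples should give ΔT/T ≈ 0.1ΔP, so an NMR polarization change of 10⁻⁴ means a transmission change of only 10⁻⁵. Dividing by a much larger apparent change would imprint it everywhere.

4. Put both runs on a common scale and form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each frame k. Subtracting this cycle mean removes only static background.

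5. Compute C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M) to reduce noise. Keep both, because timing information lies in the phase. Add harmonics only if residuals require them.

6. Map atan2(S,C) across bright pixels, because regular steps between rows identify a detector effect. Also compare radial averages from rows through the spots and rows clear of them, which should agree for isotropic scattering.

7. Subtract the blank's C and S from the sample's at every Q, unless they are demonstrably negligible. Fit the build-up model to the difference, using the same harmonics.

8. Refit the uncorrected sample Z with the signal model plus a smooth background varying in both Q and time. Include polarization-dependent incoherent scattering and constrain bulk polarization by NMR. This tests the assumption that the detector behaved identically in both runs.

Report disagreement between the two time constants as systematic uncertainty. Experience with this effect is limited to one detector, so take its size from your own blank.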